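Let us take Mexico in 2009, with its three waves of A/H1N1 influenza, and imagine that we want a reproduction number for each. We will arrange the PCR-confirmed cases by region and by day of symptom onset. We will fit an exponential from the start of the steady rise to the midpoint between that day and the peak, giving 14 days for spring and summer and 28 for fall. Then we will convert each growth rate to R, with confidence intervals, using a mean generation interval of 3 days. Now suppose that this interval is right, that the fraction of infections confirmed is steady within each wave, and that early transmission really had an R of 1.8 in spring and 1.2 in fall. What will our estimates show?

With a three-day generation interval, an R of 1.8 implies growth of roughly 0.20–0.27 per day, depending on how variable the interval is, and an R of 1.2 implies about 0.06–0.07. Cases therefore rise roughly fifteenfold to fortyfold over the spring window and about sixfold over the fall window. Both rises are ample for fitting. A steady confirmed fraction changes the height of each curve without changing its slope, even if that fraction differs between waves.

One concern is that growth may already be slowing within the windows, as susceptible people are used up. Stopping halfway to the peak largely avoids this. In a simple epidemic with these values, only a few percent of the susceptible population has been infected by then, and the average over the window is smaller still. The resulting bias in R is roughly a few hundredths, compared with a gap of 0.6 between the waves. Immunity left by earlier waves is already part of the stated fall value, which is an effective reproduction number.

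A second concern is that the mean interval does not fully determine the conversion. An exponentially distributed interval gives R = 1 + rT, while a fixed interval gives R = exp(rT), where r is the growth rate and T is the mean interval. Choosing the wrong extreme could move the spring estimate to about 1.6 or 2.2, but would move the fall estimate by only about 0.02. A realistic intermediate distribution makes the error smaller, and neither extreme threatens the ordering.

The estimates should therefore come out close to 1.8 for spring and 1.2 for fall, perhaps very slightly low, and correctly show stronger early transmission in spring. The assumed interval distribution should be stated, since confidence intervals from the fit alone omit that uncertainty.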